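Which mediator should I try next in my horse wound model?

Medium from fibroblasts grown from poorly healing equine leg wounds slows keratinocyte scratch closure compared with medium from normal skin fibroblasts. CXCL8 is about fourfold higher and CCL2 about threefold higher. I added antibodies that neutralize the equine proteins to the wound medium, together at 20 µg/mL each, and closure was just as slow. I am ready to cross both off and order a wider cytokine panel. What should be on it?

Keep both candidates for now. If your keratinocytes need normal amounts of these chemokines but are slowed by an excess, your dose may have taken them straight from too much to too little. That idea comes from limited trophoblast evidence and may not hold in horse skin, but you can test it.

1. Estimate the share to remove as 1 − normal/wound. That gives three quarters for CXCL8 and two thirds for CCL2. This is an unproven way to compare batches, and it does not translate into an antibody concentration.
2. Repeat the scratches across a closely spaced series. Try 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, continuing upward in doublings if your antibodies are weak or the chemokine load is high. Tenfold steps could miss the window, and datasheet potency will not locate it.
3. Use each antibody by itself and then the mixture, which may work at lower concentrations.
4. Put every dose into normal fibroblast medium too. This is the most informative piece you are missing, because it shows whether blockade itself slows the cells. Include isotype at equal total IgG in both media, plus serum as a positive control.
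5. Convert percentage closure to rescue with (wound with antibody − wound with isotype)/(normal with isotype − wound with isotype). Do not count a match to antibody-suppressed normal wells as success.
6. Pick the lowest concentration that gets close to 1 while leaving normal wells unaffected. Verify it and its neighbors on fresh batches, and titrate again if their chemokine levels differ.

If recovery appears and then vanishes as the dose rises, while normal wells slow and isotype does nothing, you probably overshot. If you see only slowed normal wells, explore lower and intermediate doses. Also spike normal medium with graded recombinant equine chemokines to see whether an excess really impairs closure.

If full blockade leaves normal wells unaffected, your original negative result is credible, and the wider panel makes sense.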